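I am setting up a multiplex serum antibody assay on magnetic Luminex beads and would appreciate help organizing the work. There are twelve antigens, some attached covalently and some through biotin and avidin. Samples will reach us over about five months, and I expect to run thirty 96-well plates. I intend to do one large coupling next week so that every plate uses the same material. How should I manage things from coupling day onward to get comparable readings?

Plan to freeze the beads at −80°C on the day you make them, in tubes that each supply one run. Coupled beads, including those with avidin-captured antigen, generally withstand one thaw in ordinary storage buffer. A refrigerated stock may not remain the same material for five months. Sturdy proteins can last about two months, but fragile ones, especially biotinylated antigens, can shift within weeks. Because some signals climb and others drop, scaling a whole plate will not repair the data.

**On coupling day,** finish antigen loading and blocking, then take up each region in pH 7.4 PBS with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You do not need glycerol. Count each region and dispense wells × beads per well, plus excess. At 500 beads per well and 25% extra, that is 60,000 per tube for one plate, which should let you read at least 30 per region in each well. Make thirty tubes per region, along with spares and test tubes. Freeze them at once, away from light, holding back one per region at 4°C.

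**After 24 hours,** thaw a set and assay it beside the unfrozen set, using a triplicate titration of serum that recognizes every antigen. Look for superimposed curves and a between-condition CV (100 × standard deviation / mean) generally below 10%, close to your replicate CV. If a protein fails, make smaller, fresh couplings of it as needed.

**On assay days,** thaw, resuspend and combine one tube of each region. Never refreeze them, as further cycles have not been evaluated.

**Throughout the project,** put newly thawed control serum on each plate and chart all twelve signals within their linear ranges. Follow up increases as seriously as decreases, and compare any new batch directly with the old.

Allow up to six months frozen or one month refrigerated. These are rules of practice without a published time course behind them, and your control charts will show whether they hold for your proteins.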